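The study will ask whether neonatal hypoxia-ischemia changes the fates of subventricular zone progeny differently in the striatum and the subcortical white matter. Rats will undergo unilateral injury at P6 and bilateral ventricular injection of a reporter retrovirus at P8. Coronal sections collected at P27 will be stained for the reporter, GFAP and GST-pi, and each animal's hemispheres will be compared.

Sampling will assume a lower labeled total in the injured hemisphere, as this protocol produces. We regard a reduced pool of dividing progenitors as the likeliest reason, ahead of death after infection or restricted vector access.

A pilot will estimate R, defined as injured divided by contralateral labeled cells, at P10 and P27. Hypoxia-only shams will test the contralateral reference. Where a region's P27 value is low, we will initially try about 1/R times as much injured tissue and review the yield.

Each fate will be reported as a fraction and as cells per matched section, with weakly stained and double-negative cells listed separately. Its count ratio will be R × (injured fraction / contralateral fraction). Striatum and white matter will each use their own P27 value of R, because identical shifts in percentage can conceal opposite changes in number.

EdU counts in P8 littermates and apoptosis staining of labeled cells will inform any discussion of fate switching. We will call a labeled population enlarged only when its count ratio exceeds one.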